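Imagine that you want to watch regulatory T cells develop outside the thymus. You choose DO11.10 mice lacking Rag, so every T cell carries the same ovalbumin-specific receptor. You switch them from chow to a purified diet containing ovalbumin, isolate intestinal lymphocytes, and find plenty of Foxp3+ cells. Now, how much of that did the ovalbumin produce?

Usually people credit all of it, assuming a starting value of zero that they never measured. But without any ovalbumin, these animals can beat wild-type Treg percentages in the gut, while the thymus has none and the spleen barely any. Those cells even pass for thymic Tregs on Helios, Neuropilin-1 and demethylation. And purified food lowers their frequency, so you changed two things at once.

Give littermates the identical diet without ovalbumin, and compare tissue by tissue. Some labs see this background and others don't, so find out what your mice have.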